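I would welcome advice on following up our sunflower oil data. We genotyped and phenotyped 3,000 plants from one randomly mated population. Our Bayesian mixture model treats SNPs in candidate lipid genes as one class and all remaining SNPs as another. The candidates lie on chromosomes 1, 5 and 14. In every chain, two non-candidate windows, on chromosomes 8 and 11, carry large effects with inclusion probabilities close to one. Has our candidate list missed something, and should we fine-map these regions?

Report both regions as loci that your list missed, and start fine-mapping them.

Outside effects deserve suspicion when they could be substitutes for causal variants within the annotation. That happens mainly with small effects, which the model struggles to locate and can assign to any of many outside SNPs in linkage disequilibrium with the true variant. A claim resting on thousands of such effects would need calibration with phenotypes simulated on your genotypes.

Your two windows, however, lie on chromosomes that carry no candidate SNPs. In a large, randomly mated population, they should have negligible linkage disequilibrium with the candidate class, so they have no candidate signal to borrow. Their effects are also large and consistently supported. You do not need that calibration for this conclusion.

Give each region's position, effect size and inclusion probability summed over short windows, such as 50 kb, since neighbouring SNPs share support. Then genotype the regions more densely, examine the genes within them, and confirm the associations in independent plants as you normally would.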